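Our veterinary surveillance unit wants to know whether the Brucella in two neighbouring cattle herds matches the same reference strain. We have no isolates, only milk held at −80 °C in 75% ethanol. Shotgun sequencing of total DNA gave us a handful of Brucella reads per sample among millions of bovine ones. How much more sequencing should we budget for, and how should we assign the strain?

Deplete host DNA from the remaining milk before buying more reads, or you will mostly sequence cow. HostZERO, with depletion preceding bead beating, can work despite ethanol preservation. Evidence is limited, so verify the gain on split samples, with unspiked milk, milk spiked before preservation, and kit blanks to expose contaminants such as Pseudomonadaceae. You need roughly 4,000 Brucella reads, so divide 4,000 by the pilot's target reads per million to get depth in millions. Map to candidate genomes and choose the fewest SNPs per covered base, which indicates the strain or a close relative.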